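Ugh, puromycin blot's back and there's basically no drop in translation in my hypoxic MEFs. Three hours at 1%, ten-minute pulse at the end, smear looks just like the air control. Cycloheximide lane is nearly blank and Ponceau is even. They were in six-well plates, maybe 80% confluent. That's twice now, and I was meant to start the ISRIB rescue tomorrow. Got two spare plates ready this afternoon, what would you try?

I'd go lower on oxygen, to 0.1 to 0.2% for four hours. Your controls say the assay works, and three hours at 1% is often too mild for a clear drop. The rapid PERK response that ISRIB reverses is strongest near anoxia.

Dissolved oxygen may also be eating into your exposure, so use about 1 mL per well of pre-gassed medium. The other suspect is reoxygenation during the pulse. Add equilibrated puromycin inside the chamber if possible, or add it quickly and regas, then lyse immediately on ice.

Put one plate in hypoxia, with three vehicle wells and three with 200 nM ISRIB. Keep the other in air with two vehicle wells and one each of ISRIB, thapsigargin (200 nM, one hour), both drugs, and cycloheximide. Blot for puromycin, phospho-eIF2α and HIF-1α.

If the smear drops and phospho-eIF2α rises, go ahead tomorrow. HIF-1α alone suggests the stress is still too mild, while neither marker rising points to a leak or reoxygenation. If you can't get below 1%, try 16 to 24 hours, though that repression involves mTOR and may resist ISRIB.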